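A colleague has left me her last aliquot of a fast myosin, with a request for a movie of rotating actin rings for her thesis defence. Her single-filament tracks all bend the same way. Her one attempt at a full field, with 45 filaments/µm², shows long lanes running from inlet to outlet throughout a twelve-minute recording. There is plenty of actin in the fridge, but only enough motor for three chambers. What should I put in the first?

The obvious move is to add actin for more collisions, but crowding delays and suppresses rings, apparently by stabilising those lanes. Waiting longer only partly compensates. I will instead reduce the surface density to about 15 filaments/µm², calculated as the tracer count divided by area and labelled fraction. I will bind without ATP, rinse, add ATP and film for twenty minutes, judging rings after ten. The best density is only loosely known, so the spare chambers are for adjustment: downward if lanes persist, upward if filaments circle alone.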